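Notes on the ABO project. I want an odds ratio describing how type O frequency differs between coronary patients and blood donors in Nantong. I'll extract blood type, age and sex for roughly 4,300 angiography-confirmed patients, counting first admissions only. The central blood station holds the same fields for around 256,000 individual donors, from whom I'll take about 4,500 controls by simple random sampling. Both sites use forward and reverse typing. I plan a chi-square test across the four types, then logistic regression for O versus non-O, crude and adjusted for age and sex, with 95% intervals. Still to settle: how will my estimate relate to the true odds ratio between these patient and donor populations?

Keeping under 2% of donors might seem to risk unrepresentative controls, but simple random sampling favours no blood type, age or sex, and its precision depends mainly on the number drawn. If roughly 30% are type O, 4,500 controls estimate that frequency with a standard error of about 0.7 percentage points. Shifting the odds ratio by 20% would take an error of nearly four points, which is very unlikely. Using every donor would only reduce the standard error of the log odds ratio from roughly 0.047 to 0.034.

Donors may also differ from Nantong residents generally, for instance if type O people are encouraged to donate. That would matter for a claim about coronary risk in the community, but you've defined your comparison as patients versus donors, so it doesn't bias your estimate.

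Your estimate should therefore be essentially unbiased for the true odds ratio between these populations, falling within roughly 10% of it about 95% of the time. The crude estimate targets the crude population ratio, and the adjusted estimate targets its age- and sex-adjusted counterpart. Expect a wider interval for the latter, because donors tend to be much younger than coronary patients.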